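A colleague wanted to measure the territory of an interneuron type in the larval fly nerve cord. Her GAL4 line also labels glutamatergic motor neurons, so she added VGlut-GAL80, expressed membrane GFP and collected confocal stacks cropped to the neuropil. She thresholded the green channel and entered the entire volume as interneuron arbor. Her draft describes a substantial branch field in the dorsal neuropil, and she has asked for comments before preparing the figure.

GFP appears wherever GAL4 escapes repression, and that can include whole groups of cells that express the gene whose promoter drives GAL80. The motor neurons therefore remain candidates until they are seen to be dark. Their dendrites occupy the dorsal neuropil, so her threshold could have counted them as interneuron branches.

The most important revision is to image uncropped, counterstained cords with the nerve roots attached. She should list every cell type in the parent line and identify each green soma by position and a motor neuron marker such as nuclear pMad. An axon leaving through a nerve supports a motor identity, but failure to see one does not rule it out.

If motor neurons persist, she should trace their known arbors first, assign the remainder provisionally to the interneurons, and report inseparable regions as unassigned. An independent, narrower driver, itself checked for extra cells, should then confirm the dorsal field and its edges. If only the interneurons prove to be labeled, her original measurement can stand.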